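The biosensor Nb37 is meant to report when a receptor engages the signalling protein Gs. It also responds to activation of the related Gq/11 proteins, particularly early on, so the trace overstates Gs activity until an inhibitor removes their share. A supposedly exclusive tool can thus merge two sources, each with its own timing.

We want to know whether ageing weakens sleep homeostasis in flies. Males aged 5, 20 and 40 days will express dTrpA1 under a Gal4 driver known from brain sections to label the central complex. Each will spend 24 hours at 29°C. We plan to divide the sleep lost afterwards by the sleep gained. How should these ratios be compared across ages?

The ratio presumes that one label delivers one population. If it delivers several, numerator and denominator may describe different things. The driver stands where the sensor stood, and unexamined ventral nerve cord neurons may be the second source. Their contribution would inflate the ratio, and its decline with age could be misread as failing homeostasis.

First establish that the ratio means anything. Brain-induced sleep can be followed by a loss that probably depends on the cord, although this rests on a single driver. At each age, run flies with and without tsh-Gal80, confirming by imaging that it removes cord expression and preserves the target. For each phase, subtract the parental controls' change from baseline from the experimental change, and test directly whether Gal80 alters it. Compare ratios only if both phases survive, using the Gal80 flies, and treat homeostasis as still unproven.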